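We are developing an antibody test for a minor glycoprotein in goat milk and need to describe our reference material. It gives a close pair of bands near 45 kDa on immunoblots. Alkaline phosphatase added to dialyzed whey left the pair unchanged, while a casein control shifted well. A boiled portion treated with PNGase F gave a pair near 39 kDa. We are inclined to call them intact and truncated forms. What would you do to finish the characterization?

Your phosphatase only ever met folded protein with its glycans attached. Casein is loosely structured and accessible, so its shift says little about whether the enzyme could reach your target. Even successful phosphate removal might be hard to see while the glycans remain. You therefore need to treat the 39 kDa pair with phosphatase before calling anything truncated.

Denature whey in a phosphate-free buffer, add excess nonionic detergent to counter the SDS, and include protease inhibitors without EDTA. Divide it into four portions and deglycosylate two. Next, give phosphatase and its cofactors to one deglycosylated portion and one glycosylated portion. The others get identical buffers and incubations.

Load the two deglycosylated portions in neighboring lanes. If phosphatase closes their gap without loss of total signal, describe the forms as probably differing in phosphorylation. Repeat with inactivated enzyme, which should leave the gap open. If complete digestion leaves two bands, truncation gains ground, alongside O-glycosylation and resistant phosphate.

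Evidence for this kind of hidden shift is limited, so let those lanes decide whether it applies in milk.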